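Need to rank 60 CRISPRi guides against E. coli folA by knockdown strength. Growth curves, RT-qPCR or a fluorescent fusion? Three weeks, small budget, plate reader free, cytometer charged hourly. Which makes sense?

Use growth curves, since folA is essential, the reader is free and you need no further cloning. Run the guides in triplicate with non-targeting controls, in M9 without thymidine. Mild knockdown may barely affect growth, so include trimethoprim at about a quarter of the control MIC to separate weak guides, and partial induction to separate strong ones.

Pre-induce for about five generations to dilute existing DHFR, then back-dilute and rank by exponential growth rate. Ignore late recovery, which often comes from escape mutants.

Growth gives you an order but no percentage knockdown, so spend week three on RT-qPCR of eight guides spanning the range. A fusion is better only if you already have one containing all the target sites, and you could read that on the plate reader too.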